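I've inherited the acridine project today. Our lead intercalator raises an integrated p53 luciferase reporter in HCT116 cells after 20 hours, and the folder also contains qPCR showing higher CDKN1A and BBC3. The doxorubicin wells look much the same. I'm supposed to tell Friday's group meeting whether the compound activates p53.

First I need both assays repeated in matched p53-knockout cells. Intercalators that loosen nucleosomes, doxorubicin included, can drive integrated reporters without p53, and at least one also induces native targets that way. My two readouts could therefore agree for the wrong reason.

I'll include etoposide, which damages DNA without evicting histones and should work only in wild-type cells. Per cell, I'll calculate treated/vehicle and treated minus vehicle. Abolished induction means p53 dependence, while surviving induction means an independent component. Reports differ between labs, so I must check our line before claiming either.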